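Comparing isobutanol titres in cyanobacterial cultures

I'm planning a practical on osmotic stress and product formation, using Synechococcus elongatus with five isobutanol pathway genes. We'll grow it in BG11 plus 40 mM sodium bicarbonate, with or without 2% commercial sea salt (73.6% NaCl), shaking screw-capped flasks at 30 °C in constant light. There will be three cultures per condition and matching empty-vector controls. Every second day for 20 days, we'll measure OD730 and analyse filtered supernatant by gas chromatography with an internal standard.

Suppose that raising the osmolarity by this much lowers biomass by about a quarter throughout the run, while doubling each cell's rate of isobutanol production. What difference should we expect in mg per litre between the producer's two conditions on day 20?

Titre is the production rate per cell multiplied by cell number, accumulated over time. If cell size is similar, the stated effects give 0.75 × 2 = 1.5 times as much product in every interval. The question is whether salt also changes how much is retained or measured.

Salt makes isobutanol more volatile, so losses need not cancel between conditions. However, 2% sea salt is only about 0.3 M, which should raise volatility by roughly 10–20%. Very little isobutanol occupies the headspace of a capped flask, so even ten openings should make a negligible difference. Salt could likewise bias headspace injection or extraction against salt-free standards, but a similar alcohol as internal standard would cancel most of that. The remainder is far too small to erase a 50% increase.

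Sea salt also supplies calcium and magnesium, which can precipitate as photosynthesis makes the bicarbonate medium alkaline. This could inflate OD730 and obscure the biomass loss, so the salted cultures should be inspected for mineral haze before calculating productivity per OD. It would not affect the chromatographic measurement of dissolved isobutanol.

The salted producer should therefore contain about 50% more isobutanol per litre on day 20, provided carbon supply sustains the supposed rates. The absolute difference is half the unsalted titre, which the information given does not fix. For illustration, 100 mg/L without salt would become about 150 mg/L with it. Empty-vector cultures should contain little or none.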